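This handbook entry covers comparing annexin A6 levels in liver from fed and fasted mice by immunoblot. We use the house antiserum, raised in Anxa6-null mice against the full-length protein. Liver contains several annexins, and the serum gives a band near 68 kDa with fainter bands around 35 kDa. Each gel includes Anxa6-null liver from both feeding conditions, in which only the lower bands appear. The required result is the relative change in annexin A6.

Most people would draw a box around the 68 kDa band and normalize its intensity to loading, and that is the correct procedure here.

Serum from a knockout animal can recognize paralogs that the animal still expresses. This becomes misleading when their signals cannot be separated from the target's, as in cell staining, especially where the target is scarce. On our blots the bands are well separated, and the upper one is missing from matched null liver. Its identity is established, so no adsorption or further validation is needed for this assay.

1. Prepare all lysates in the same buffer with protease inhibitors. Annexins bind membranes in a calcium-dependent manner, so changing the buffer can change recovery.

2. Run a dilution series of pooled lysate and choose a load within the linear range. Saturated bands conceal real differences.

3. Load equal protein from fed and fasted animals on each gel, with the usual null lanes and a pooled reference. This keeps differences between gels from looking like effects of feeding.

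4. Record a total-protein stain after transfer. It provides a loading measure without assuming that one housekeeping protein is unaffected by fasting.

5. Block, probe and wash the membranes identically, then image without saturation, so that intensities remain comparable.

6. Measure only the 68 kDa band and subtract local background. The lower bands persist without annexin A6 and therefore do not belong in its measurement.

7. Divide each value by its lane's total-protein signal, and then by the similarly normalized reference. This puts all gels on one scale.

8. Compare groups with each mouse as one replicate, since repeated lanes capture only technical variation. Report the fasted-to-fed ratio, with its uncertainty, as the change in liver annexin A6.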